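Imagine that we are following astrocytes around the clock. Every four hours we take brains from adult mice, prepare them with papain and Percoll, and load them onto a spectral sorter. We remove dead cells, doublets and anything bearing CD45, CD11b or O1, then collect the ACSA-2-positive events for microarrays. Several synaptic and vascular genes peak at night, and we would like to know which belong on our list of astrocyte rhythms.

Before you fit a curve, ask what went into the tube. Even with perfect spectral unmixing, that positive gate holds two populations. The bright one contains your astrocytes. The intermediate one brings RNA from endothelium and from neurons.

You may object that adult neurons hardly survive dissociation. True, but an array needs only their RNA. A scrap of cytoplasm has no nucleus for DAPI to stain, so it can pass as alive. We don't know that scraps are the carrier, but you can see why survival proves nothing.

So draw two ACSA-2 gates and display each on forward and side scatter. Their patterns differ, which helps you set the border. Keep your exclusions and collect only the bright cells at every time point. Both unwanted signals should become very low. The evidence covers few markers, so check Syt1 and Tie1 by qPCR against broadly gated and unsorted material.

For the arrays already run, divide intermediate events by total collected events. If that fraction also peaks at night, your rhythm may reflect sort composition and needs independent confirmation.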